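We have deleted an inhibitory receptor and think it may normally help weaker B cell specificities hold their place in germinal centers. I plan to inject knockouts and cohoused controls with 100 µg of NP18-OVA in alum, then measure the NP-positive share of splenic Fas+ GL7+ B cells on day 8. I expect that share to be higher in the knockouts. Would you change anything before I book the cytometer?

Yes, change the antigen. NP18 leaves so few OVA competitors that your expected increase has almost nowhere to come from.

1. Prepare OVA bearing approximately three and nine NP groups.
2. Test each batch in wild types. Keep an OVA-favoring and an NP-favoring conjugate that each recruit both populations.
3. Immunize both genotypes with each, and stain with NP-PE and OVA tetramers in parallel tubes.
4. For every mouse, divide the normally favored population by the other.

Your idea predicts a larger quotient in knockouts whichever specificity is favored.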